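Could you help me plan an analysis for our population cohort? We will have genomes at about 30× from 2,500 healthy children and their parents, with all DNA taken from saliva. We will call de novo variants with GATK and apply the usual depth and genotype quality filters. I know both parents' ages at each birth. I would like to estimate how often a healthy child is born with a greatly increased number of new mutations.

A high count alone will not tell you that a child is hypermutated. In rare disease trios sequenced from blood, somatic allele loss in a parent makes inherited variants across one region look new. Hundreds of false calls survive filtering, against a normal count of about 60–70. This explains roughly half of extreme outliers in such data called with Platypus. Saliva, GATK and healthy cohorts are untested, so run the check without assuming that proportion.

1. Regress counts on maternal and paternal age with a negative binomial model and an identity link. Test studentized residuals against a t distribution with N − 3 degrees of freedom, and flag high values at P < 0.05/N. With 2,500 trios, that is 2,497 degrees of freedom and P < 0.00002.

2. Plot every flagged child's calls by position. Look for a cluster on one chromosome, since allele loss hides variants only in the affected region.

3. Within any cluster, calculate each parent's ratio of heterozygous to homozygous genotypes. Look for a drop in one parent and low-level alternate reads at the called sites. This works for both deletions and copy-neutral loss of heterozygosity.

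4. Where the cluster and the parental loss coincide, treat the calls as probably inherited and exclude the trio. This matters most for your estimate, because even one false case substantially inflates the frequency of something so rare.

5. Inspect reads and data quality for the remaining outliers before interpreting phasing, allele fractions or mutational signatures. Set aside trios with poor data.

6. Refit without the artifactual and poor-quality trios. They distort the model and can hide a few real outliers, so put any newly flagged child through the same checks.

For your frequency, divide the number of outliers that pass these checks after the refit by the number of trios retained, and report the exclusions alongside it.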